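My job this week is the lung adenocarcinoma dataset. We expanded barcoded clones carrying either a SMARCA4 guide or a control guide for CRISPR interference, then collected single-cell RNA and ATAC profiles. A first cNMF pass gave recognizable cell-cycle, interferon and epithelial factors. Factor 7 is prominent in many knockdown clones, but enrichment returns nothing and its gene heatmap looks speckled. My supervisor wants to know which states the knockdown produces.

Factor 7 could be gathering cells that each derepress a different handful of genes. If so, dropping it hides a common response, and naming it as a state invents uniformity. I need to know whether its cells resemble each other.

I'll fit both arms together, scale usage to sum to one per cell, and check that factor 7 rises with knockdown while another factor holds baseline identity.

For every factor, I'll take the top 20 genes and the top 5% of cells with nonzero usage, draw up to 100 cells 200 times, and compute median pairwise cell-cell and gene-gene Pearson correlations. Interferon shows me what coherent looks like. I'll repeat the gene correlations in equally sampled usage bins, since a variability axis stays incoherent even at the top.

For clones with at least 20 cells, dispersion is the median distance to the clone centroid in 30 principal components. I want its Spearman correlation with median usage.

The null matters most, because NMF finds factors even in noise. Using 1,500 variable genes plus factor 7's top 50, I'll permute each gene independently across cells and refit at the same rank, 30 times. Each null factor gets a similarity and a correlation with the real dispersions. Then P = (1 + null values at least as extreme)/(1 + null factors), where extreme means low for similarity and high for the dispersion correlation.

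Shuffling won't rule out depth, so I'll repeat the associations at matched depth and within knockdown clones. For independent support, I'll correlate every factor's clone-level usage with median ATAC peak entropy across cells, using well-detected regulatory peaks.

If it all agrees, I'll write "signature-poor axis of transcriptional variability" and call the cells heterogeneous. If it follows quality, it's technical, and anything else stays unresolved. The precedent is one regulator in pancreatic lines, so I'd like a second lung line, judged on these properties even if its genes differ.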